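A stock kept for one purpose can carry peculiarities that nobody has checked. Wheat geneticists locate markers using lines that lack a chromosome's end. A line can secretly retain a scrap from near the tip, so markers on that scrap are mapped too far inward. Fresh DNA preparations repeat the mistake, because it belongs to the stock.

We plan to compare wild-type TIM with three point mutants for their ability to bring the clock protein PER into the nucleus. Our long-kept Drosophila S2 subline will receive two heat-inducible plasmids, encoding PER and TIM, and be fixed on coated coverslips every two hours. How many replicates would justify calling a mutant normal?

Every replicate relies on one host's untested machinery, and any deficiency there will recur each time.

| Wheat | S2 cells |
|---|---|
| Deletion assumed clean | Import assumed adequate |
| Hidden fragment | Possible shortage of importin α1, TIM's import adaptor |
| Marker misplaced | Mutant wrongly called normal |

Some sublines appear to have too little importin α1, making entry slow and incomplete enough to conceal differences. No number of replicates cures that.

The wheat fault is something extra, but here something may be missing, so supply it. Pilot wild-type PER and TIM with either full-length importin α1 or empty vector, blind-scoring at least 100 cells per condition. If entry becomes earlier or fuller, give every variant a fixed dose, keeping unsupplemented wells because excess might hide subtle defects. Then choose replicate numbers from the variation between transfections under those conditions.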